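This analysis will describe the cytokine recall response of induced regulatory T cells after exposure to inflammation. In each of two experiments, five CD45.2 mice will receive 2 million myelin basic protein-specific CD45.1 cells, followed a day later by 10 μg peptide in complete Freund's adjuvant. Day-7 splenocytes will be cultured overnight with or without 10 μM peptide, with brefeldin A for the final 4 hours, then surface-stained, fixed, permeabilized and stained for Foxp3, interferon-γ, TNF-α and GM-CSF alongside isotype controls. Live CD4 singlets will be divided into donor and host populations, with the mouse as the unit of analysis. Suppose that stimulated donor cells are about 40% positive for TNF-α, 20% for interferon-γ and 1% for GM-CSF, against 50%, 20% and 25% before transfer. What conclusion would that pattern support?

The obvious reading is that donor cells selectively lose their GM-CSF recall response after transfer and immunization. GM-CSF-positive cells fall about 25-fold, while interferon-γ is unchanged and TNF-α declines only modestly.

A failed GM-CSF stain in the spleen samples would give the same pattern, but the failure would have to be very specific. TNF-α and interferon-γ in the same cells show that peptide stimulation, brefeldin A and permeabilization worked. The 25% before transfer shows that the antibody can detect GM-CSF in these cells after intracellular staining, and there is little reason for it to stop doing so in splenocytes in two separate experiments. Host CD4 cells also share each tube, so any peptide-induced GM-CSF among them will confirm the stain directly, although their responding fraction will be small. Staining failure is therefore an unlikely explanation.

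For each mouse, the unstimulated frequency will be subtracted from the stimulated frequency, and the two experiments will be shown separately against their pre-transfer values. Foxp3 will be reported alongside the cytokines to describe how many donor cells retain it and which subset responds.

The straightforward reading holds. After about a week in immunized hosts, the induced regulatory T cell-derived population recovered from the spleen has largely lost the ability to make GM-CSF on antigen recall, while retaining its interferon-γ response and most of its TNF-α response.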